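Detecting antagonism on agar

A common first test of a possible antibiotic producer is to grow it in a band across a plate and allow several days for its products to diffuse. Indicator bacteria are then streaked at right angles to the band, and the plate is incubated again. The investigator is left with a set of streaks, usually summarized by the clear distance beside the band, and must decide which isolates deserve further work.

Inoculate the indicator evenly and compare its entire length with a producer-free control. Measuring only the adjacent gap assumes that inhibition weakens with distance. Sometimes, however, the indicator grows near the producer and is sparse or absent beyond. This paradoxical zone, or Eagle effect, can give an active isolate a score of 0 mm.

1. Adjust the indicator to 0.5 McFarland and apply it with a swab. A small loop dragged outward deposits progressively fewer cells, which imitates distant inhibition.
2. Make the streaks as long as possible, space them about 2 cm apart, and mark both ends.
3. Inoculate replicate producer-free plates of the same medium and age identically. Require even growth throughout, and use the variation among them to define meaningful thinning.
4. After incubation, divide each test streak into stretches of normal, impaired and absent growth. Record their boundaries from the producer's edge.
5. Calculate length as end distance minus start distance, totaling complete and partial inhibition separately.
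6. Flag streaks that grow better near the producer than farther out. Note whether the nearby growth is confluent or consists of isolated colonies, which may be resistant variants.
7. Keep flagged isolates and repeat with fresh inoculum. Reversing the stroke is a useful check, since depletion follows the swab while inhibition recurs at a similar distance from the producer. A dilution series of culture extract can help confirm an inhibitory compound.

Declare an isolate inactive under the tested conditions only when the whole streak matches the control. Where old records contain only gaps, reread the plates or photographs, or repeat the assay, before rejecting zeros. The ordinary gap remains adequate for one adjacent clear zone followed by normal growth.

Evidence for the pattern is narrow. Watch particularly for it with Streptomyces against Klebsiella pneumoniae on ISP7; its frequency elsewhere is unknown. Induced resistance, compound precipitation and a limited active concentration range are untested explanations, and the pattern establishes neither mechanism nor potency.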